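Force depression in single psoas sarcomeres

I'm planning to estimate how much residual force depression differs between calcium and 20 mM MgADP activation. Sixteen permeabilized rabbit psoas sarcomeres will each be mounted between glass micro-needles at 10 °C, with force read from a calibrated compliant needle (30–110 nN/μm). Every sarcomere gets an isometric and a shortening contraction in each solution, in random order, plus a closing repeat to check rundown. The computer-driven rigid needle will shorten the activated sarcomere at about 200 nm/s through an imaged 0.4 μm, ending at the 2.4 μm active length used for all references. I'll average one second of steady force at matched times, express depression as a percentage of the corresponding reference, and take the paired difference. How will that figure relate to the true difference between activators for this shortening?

Each shortened contraction is compared with the same sarcomere, in the same solution, on the same needle. Needle stiffness and cross-sectional area therefore cancel in the ratio, even if the activators produce different forces.

Needle compliance is the error that might not cancel. Different forces deflect it differently, so identical motor movements would give different shortenings and final lengths. However, you specify the imaged 0.4 μm and a common active length of 2.4 μm, which removes that mismatch. Passive force in psoas at that length is also too small to distort the percentages much.

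MgADP slows cross-bridge cycling, so unfinished force recovery could masquerade as extra depression. That would matter if force were still climbing in your averaging window, but you are measuring steady force, and the traces will confirm it. Slower cycling also makes 200 nm/s a larger fraction of maximum velocity, but that belongs to the activator's real effect for this shortening. Random order and the closing repeat deal reasonably with rundown.

Your paired figure should estimate the true difference, in percentage points, without substantial systematic bias. It applies to this distance, speed and temperature, and needn't hold at matched relative load.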